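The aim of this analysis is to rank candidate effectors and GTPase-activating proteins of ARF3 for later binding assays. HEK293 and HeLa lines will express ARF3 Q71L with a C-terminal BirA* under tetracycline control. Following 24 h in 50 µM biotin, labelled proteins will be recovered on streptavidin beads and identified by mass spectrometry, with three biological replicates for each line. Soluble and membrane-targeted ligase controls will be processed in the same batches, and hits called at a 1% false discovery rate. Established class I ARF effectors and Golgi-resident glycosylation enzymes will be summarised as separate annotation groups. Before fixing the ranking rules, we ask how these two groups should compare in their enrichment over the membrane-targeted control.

Q71L is modelled on RAS Q61L, so its usefulness depends on the substitution also activating ARF3. This glutamine has the same catalytic role in ARFs, and replacing it impairs GTP hydrolysis, leaving the bait largely GTP-bound and available to effectors. We therefore expect established effectors, such as GGAs and arfaptins, to be clearly more enriched than glycosylation enzymes in both lines. Effectors are recruited beside the ligase on the cytosolic face, whereas the enzymes are mostly luminal, with short cytosolic tails, and should show weak or no enrichment. We will use effectors as the positive benchmark and the enzymes as a bystander reference, prioritising candidates that reproducibly score alongside the effectors.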